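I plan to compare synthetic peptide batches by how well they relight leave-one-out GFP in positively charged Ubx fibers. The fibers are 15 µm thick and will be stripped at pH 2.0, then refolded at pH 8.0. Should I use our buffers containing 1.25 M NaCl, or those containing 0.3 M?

Your sensor will refold against a solid that you are treating as a mere holder. Solids offer many weak contacts, which together can take a molecule out of action. Cotton used to collect fish mucus lowers antibody readings, probably by holding on to the protein. Here the fiber could hold the sensor itself, making good peptide batches look useless.

Once stripped, this GFP appears to stick to Ubx through negative residues around its empty pocket, which blocks rebinding. Take the 1.25 M buffers to screen that attraction. Strip in 100 mM glycine-HCl and wash three times in 100 mM sodium phosphate, keeping the salt in both. The working range is 1.0–1.25 M, as 0.5 M is too little and 1.5 M leaves high background.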